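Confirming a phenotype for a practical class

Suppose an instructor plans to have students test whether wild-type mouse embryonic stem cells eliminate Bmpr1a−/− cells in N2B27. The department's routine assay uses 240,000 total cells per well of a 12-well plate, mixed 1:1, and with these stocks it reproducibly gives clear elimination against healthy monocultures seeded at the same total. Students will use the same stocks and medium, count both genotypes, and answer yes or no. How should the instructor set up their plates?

The routine protocol should be used as it stands. Dense seeding is a concern when an assay for this pair is new or shows little elimination, because crowding can weaken competition enough to conceal it. Laboratories differ in what they find, so in those circumstances one starts at 40,000 cells of each genotype and checks a density series against matched monocultures.

Here the assay already gives reproducible elimination with the same cells and medium, and its controls are healthy and matched for density. Competition is plainly not being concealed. Since the class only has to detect it, a lower density is unnecessary.

1. Seed triplicate cocultures with 120,000 cells of each genotype per well.
2. Seed triplicate monocultures of each line at 240,000 cells per well, so that the comparison holds total seeding density constant.
3. Differentiate the cells in the usual N2B27, following the established feeding schedule in every well. Add no extra proline, as a further 0.5 mM kills cells even in wild-type monocultures.
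4. Count each genotype on days three and four. Earlier counts are uninformative about competition, which appears only from day three.
5. Inspect the monocultures to confirm that they are as healthy as usual.
6. Calculate mutant fold expansion by dividing the final mutant count by 120,000 for cocultures and by 240,000 for monocultures.
7. Divide coculture expansion by monoculture expansion. A ratio consistently below one across replicates indicates elimination.

Students should state the seeding density with their result. The ratio describes competition under these conditions and may understate the strength attainable in sparser wells, but that does not affect a positive answer to the question they have been set. The instructor should prepare the class plates at the routine 240,000 cells per well.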